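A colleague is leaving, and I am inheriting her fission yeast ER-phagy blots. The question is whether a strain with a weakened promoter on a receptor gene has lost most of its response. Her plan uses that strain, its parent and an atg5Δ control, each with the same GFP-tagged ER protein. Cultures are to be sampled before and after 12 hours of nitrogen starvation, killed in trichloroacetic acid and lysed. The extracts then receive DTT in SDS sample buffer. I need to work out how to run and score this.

The standard approach is to blot for free GFP, and its weakness is that the band depends on both delivery to the vacuole and digestion there. That matters when living cells treated with DTT are ranked against starved ones, since DTT may hinder vacuolar proteases or slow autophagosome fusion. In this plan, the DTT goes in after the cells are dead, when delivery and digestion have already stopped. I am comparing genotypes within one treatment, and cleavage detects severe defects in that setting. The ordinary blot will do.

First I will grow three independent cultures of each strain to mid-log phase and collect an equal number of OD600 units from each as the unstarved sample. I will wash the remaining cells into nitrogen-free medium, shake them for 12 hours and collect the same amount again.

Next I will stop each sample in trichloroacetic acid, break the cells with glass beads and pellet the protein. After washing out the acid, I will dissolve the pellets in the sample buffer with DTT and heat them. I will load equal amounts, keeping all three strains from a replicate on one gel, then transfer, probe for GFP and take an unsaturated exposure.

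For each lane, I will subtract background and divide the free GFP signal by the sum of free GFP and full-length reporter. The parent should show a clear rise after starvation, and the atg5Δ lanes will show what a failed response looks like. I will plot the individual cultures and their mean for each strain.

Then I can answer her question straight from the blot. I will run her protocol as written and report a severe ER-phagy defect if the promoter strain consistently falls far below its parent and close to atg5Δ.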